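What does a blank actually correct for? Grow bacteria in brown wood hydrolysate, and they may lighten it, probably by breaking down its components. Lost colour cancels some of the turbidity that you are measuring. An uninoculated flask misses this change, so growth reads low.

Similarly, when silk and tissue matrix are crosslinked, you watch for fluorescence to increase. But the matrix already fluoresces, and dims once peroxidase and peroxide go in, possibly by oxidation. Your starting baseline misses that. Both samples contribute a signal that the blank doesn't represent.

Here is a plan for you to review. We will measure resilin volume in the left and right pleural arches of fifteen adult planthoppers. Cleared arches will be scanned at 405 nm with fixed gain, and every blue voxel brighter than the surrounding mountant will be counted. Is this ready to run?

The mountant is our uninoculated flask, and it says nothing about the specimen's own background. That background, like the brown pigment or the matrix, shares our channel: chitinous cuticle is blue at 405 nm. Since we would be counting it as target, our volumes would tend to be inflated.

We can't spin the cuticle out or give it a separate well, and autofluorescence won't distinguish it well enough. So revise the plan. Before clearing, leave the arches overnight in 0.01 mg/ml Acridine Orange, and confirm on one that the stain survives clearing. Measure resilin at 520–580 nm, exciting at 488 nm. Use 405 nm excitation and 410–465 nm emission for the cuticle.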